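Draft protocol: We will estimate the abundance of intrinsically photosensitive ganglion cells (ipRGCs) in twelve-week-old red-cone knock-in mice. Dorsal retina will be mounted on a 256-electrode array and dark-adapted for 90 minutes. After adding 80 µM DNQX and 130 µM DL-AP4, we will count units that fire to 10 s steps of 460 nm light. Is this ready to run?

Comments: To be counted, a cell must both have the property and display it under demanding conditions. Such tests lose real cases that fail only the second demand. In mycobacteria, a deletion mutant can be unobtainable by routine selection yet grow well when made another way, possibly because recovery takes more than viability.

Your cells must spike with their synaptic drive removed, which weak melanopsin currents probably cannot achieve. You could report only a third of putative ipRGCs, probably mainly M1 cells. Findings vary between labs, so check the shortfall with these amendments.

1. Prepare melanopsin-high and melanopsin-low spectra matched for both cone opsins, each bright enough to saturate rods transiently.
2. Before drugs, interleave ten 10 s steps of each, separated by 80 s of darkness.
3. Pass units whose late or post-stimulus firing is greater for the high spectrum (p < 0.0025) without an equivalent onset increase.
4. Run blockade as drafted, and repeat everything in melanopsin knockouts to estimate false positives.
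5. Report each test's yield, and count units passing either as putative ipRGCs. Expect little overlap, and never require both.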